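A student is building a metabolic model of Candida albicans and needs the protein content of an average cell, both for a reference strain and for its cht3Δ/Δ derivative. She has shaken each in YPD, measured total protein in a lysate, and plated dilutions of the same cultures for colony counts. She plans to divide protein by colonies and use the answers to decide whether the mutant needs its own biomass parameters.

That division would credit each mutant cell with the protein of several. Suppose a sample holds N viable cells, each containing protein p. The assay measures Np. Colonies arise from particles, however, and with m cells per particle there are N/m colonies. The quotient is therefore Np/(N/m) = mp. Without the chitinase Cht3, cells stay attached in YPD broth, even in stationary phase, so m exceeds the parent's value.

A fair comparison requires m to be small and equal, which a change of growth conditions can achieve. Streak each strain on nutrient-poor Winge agar (w/v: 0.3% yeast extract, 0.2% glucose, 2% agar). Allow 24 hours at 30°C, restreak on the same medium, and allow 14 more at that temperature. Collect directly from the agar, wash, and use one PBS suspension for both measurements.

Because separation on these plates is thinly documented, estimate m by counting cell bodies in a few hundred particles. Dividing protein per colony by m then gives p. Label the model parameters with medium and growth phase, as they may not hold in broth.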